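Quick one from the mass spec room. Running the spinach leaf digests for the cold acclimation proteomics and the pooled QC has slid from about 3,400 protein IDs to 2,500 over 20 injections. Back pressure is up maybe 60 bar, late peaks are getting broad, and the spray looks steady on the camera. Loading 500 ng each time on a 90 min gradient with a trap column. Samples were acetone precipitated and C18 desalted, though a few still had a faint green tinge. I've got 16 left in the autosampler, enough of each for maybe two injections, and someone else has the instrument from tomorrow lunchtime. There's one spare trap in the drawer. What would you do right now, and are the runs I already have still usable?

I'd pause the queue and change the trap now. Rising pressure and broad late peaks with a steady spray suggest fouling, probably from pigments and lipids, which C18 desalting doesn't reliably remove.

- Compare pressure with the trap in and out of line. If the extra 60 bar stays without it, the restriction is in the analytical column, emitter or lines.
- Wash before fitting the spare, using 80 to 90% acetonitrile for 30 minutes, with some isopropanol if pressure limits allow. Keep the old trap's washings off the column.
- Fit the spare, equilibrate, and run a short blank and a QC. I'd continue if IDs are within about 10% of 3,400 and peaks have sharpened.
- If peaks stay broad, change the analytical column. If they recover but IDs don't, try a fresh QC aliquot or HeLa standard to separate a degraded pool from dirty source optics.

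Time is tight, since 16 runs need 24 hours of gradient alone and probably over 30 with overheads. Run as many as fit, balanced across treatments, with a QC every five or six and one at the end. Keep the gradient unchanged and freeze the rest for another slot. If the QC doesn't recover, freeze them all.

Hold back the green samples so they don't foul your only spare. Clean them by ethyl acetate extraction or SCX, ideally with a QC aliquot alongside to check for bias. Next time, wash the pellets with cold acetone until they are white.

Your existing runs are usable for identification, and the early ones probably for quantification too. Plot IDs, peak width and intensity against injection order, and rerun those acquired after the QC fell by more than about 10 to 15%. If treatments were randomized, normalization with run order and batch in the model can handle modest drift, though it won't recover missing proteins. If controls and cold samples ran in separate blocks, drift will mimic acclimation, so rerun them interleaved.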